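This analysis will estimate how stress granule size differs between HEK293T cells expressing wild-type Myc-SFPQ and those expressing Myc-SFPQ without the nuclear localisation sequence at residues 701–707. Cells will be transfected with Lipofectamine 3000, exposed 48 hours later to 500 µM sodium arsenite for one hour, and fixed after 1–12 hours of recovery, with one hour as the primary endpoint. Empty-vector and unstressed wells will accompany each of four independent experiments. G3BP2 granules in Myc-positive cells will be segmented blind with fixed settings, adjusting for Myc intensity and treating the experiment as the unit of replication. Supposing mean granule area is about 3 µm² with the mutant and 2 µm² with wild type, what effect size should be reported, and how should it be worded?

If this conclusion later proved wrong despite clean controls, the likeliest unseen step would be attributing the difference to cytoplasmic SFPQ. SFPQ dimerises with itself and with NONO and PSPC1, so the mutant could hold endogenous partners outside the nucleus. Neither Myc staining nor empty-vector wells would reveal that. For nuclear loss to explain the phenotype, a substantial share of the abundant endogenous pool would have to move. Some redistribution is plausible, but mixed dimers still carry a localisation signal from the normal partner, which makes severe depletion less likely. Even if it occurred, it would be one way that the mutant changes granule size, and your comparison of the constructs would remain valid. Staining with an antibody specific to the deleted C-terminus would be useful only if you wanted to claim a mechanism.

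The other hidden step is segmentation. Cytoplasmic Myc fluorescence could leak into the G3BP2 channel and enlarge the masks only in mutant cells. However, a 50% increase in area requires about a 22% increase in diameter, from roughly 1.6 to 2.0 µm. Granules this large are well resolved and normally bright, so leakage on that scale is unlikely with well-separated fluorophores.

I would report a difference of about 1 µm², or 1.5-fold, using the adjusted estimate and a 95% confidence interval based on the four paired experiments. Suitable wording would be: "After one hour of recovery from arsenite, mean G3BP2-positive granule area was approximately 50% larger in HEK293T cells expressing Myc-SFPQ lacking residues 701–707 than in cells expressing wild-type Myc-SFPQ (about 3 versus 2 µm²), adjusting for Myc intensity."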